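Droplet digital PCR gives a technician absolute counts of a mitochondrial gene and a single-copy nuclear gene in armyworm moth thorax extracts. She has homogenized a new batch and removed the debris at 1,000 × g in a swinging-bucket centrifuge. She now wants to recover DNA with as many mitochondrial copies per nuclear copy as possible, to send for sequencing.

Each pellet's counts reflect what sediments. If a spin collects fractions a of M suspended mitochondrial copies and b of N nuclear copies, the pellet's ratio is aM/(bN), leaving (1 − a)M/[(1 − b)N] suspended.

In moth thorax, N remains large after 1,000 × g. Near 6,000 × g, b approaches one while a lags, so the customary pellet offers no enrichment, whereas the supernatant's ratio soars. Therefore, discard that pellet and harvest the supernatant at 13,000 × g.

Since a and b are uncertain here, try 2,000–8,000 × g, choosing the best final ratio with adequate DNA.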